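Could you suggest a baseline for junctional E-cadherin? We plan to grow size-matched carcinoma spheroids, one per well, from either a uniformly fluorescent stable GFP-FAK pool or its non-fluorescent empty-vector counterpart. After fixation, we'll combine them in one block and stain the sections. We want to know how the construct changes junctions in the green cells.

Variation between staining runs needn't trouble you, since everything shares a slide. What caught my eye was unlabelled cells lying beside expressing ones, because a reference with a response of its own distorts the difference. Supposedly blank particles, for instance, can stick to bacteria so well that subtracting them understates specific capture.

In partly FAK-transfected spheroids, non-green cells lose E-cadherin, possibly under their neighbours' influence, which can invert the comparison. But that requires them to have lived in the transfected culture. Yours grow in different wells and meet the green cells only when dead.

Go ahead and use the non-green cells on each section. Compare edge with edge and interior with interior, at identical imaging settings.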